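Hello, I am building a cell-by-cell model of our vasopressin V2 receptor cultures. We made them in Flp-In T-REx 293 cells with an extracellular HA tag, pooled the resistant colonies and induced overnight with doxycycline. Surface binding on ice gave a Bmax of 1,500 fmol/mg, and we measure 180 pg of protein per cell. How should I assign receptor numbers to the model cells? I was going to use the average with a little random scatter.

Your average is 0.602 × 1,500 × 180, or about 163,000, but nothing yet supports "a little" scatter. Some receptors express evenly in Flp-In pools, while others give anything from no detectable signal to very high levels in equally resistant cells. There is too little evidence to predict which you have. In the second case, your model would contain too many responders, each with too few receptors.

Start by inducing exactly as before and staining live, chilled cells for HA. Collect flow data, setting the positive gate with the parental host. Subtract background, rescale the values so that all cells together average 163,000, and draw your model cells from that list. Confirm that the draws preserve the mean, the share of negatives and the bright tail.

While you wait, run your narrow version beside mixtures with no negatives, a quarter negative and half negative. Their expressers should average about 163,000, 217,000 and 325,000 respectively, with trial CVs between 0.35 and 1.5. Also try giving negatives a small count, as they might still signal.

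If the stain shows one tight positive peak, your original plan is fine.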